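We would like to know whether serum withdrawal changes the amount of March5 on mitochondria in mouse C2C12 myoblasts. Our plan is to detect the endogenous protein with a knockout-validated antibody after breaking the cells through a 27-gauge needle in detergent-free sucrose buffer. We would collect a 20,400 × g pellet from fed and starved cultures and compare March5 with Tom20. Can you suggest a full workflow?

A pellet band reflects both how much protein was on an organelle and how much of it came down after homogenization. For March5, also called MITOL, complete recovery is an unsafe assumption. When the Flag-tagged protein is transiently expressed in HeLa cells and prepared your way, a substantial portion is found in the cytosolic fraction, despite four membrane spans and a mitochondrial staining pattern. It is unproven that this extends to endogenous protein in myoblasts, so begin with the following workflow, which checks for it.

1. Harvest matched numbers of fed and starved cells. Keep buffer volume, needle passes and time on ice identical.
2. Remove nuclei at 800 × g for 5 minutes, and reserve some postnuclear material as input.
3. Centrifuge the rest at 20,400 × g for 10 minutes. Keep the entire supernatant and record its volume.
4. Load the same cell equivalents of input, pellet and supernatant. Equal protein masses would distort the proportions.
5. Probe for March5, Tom20 and LDH within the linear range. Tom20 shows whether mitochondria sedimented, and LDH follows the cytosol.
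6. Confirm that pellet plus supernatant roughly matches input, and calculate supernatant/(pellet + supernatant) for each condition.
7. Fix sister cultures intact and image March5 with a mitochondrial marker, using knockout cells to define background. Dispersed staining can be faint, so a negative image leaves a partial pool possible.

Do not count on the p97 inhibitor NMS-873 to spare you the extra lanes, because the HeLa band persists with 10 µM in the lysis buffer.

If starvation lowers input and pellet together, report reduced abundance. If it moves signal from pellet to supernatant, report reduced sedimentation, and claim movement into the cytosol only when the intact cells show it too.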